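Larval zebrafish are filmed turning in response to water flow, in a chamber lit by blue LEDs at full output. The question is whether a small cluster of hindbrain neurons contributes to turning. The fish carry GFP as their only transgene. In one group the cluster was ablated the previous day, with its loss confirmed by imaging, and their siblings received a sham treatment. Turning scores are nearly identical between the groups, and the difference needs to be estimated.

Write each score as baseline plus manipulation effect plus noise. Subtracting the control mean cancels the baseline, leaving an estimate of the effect. With an opsin, the manipulation depends on light dose, and its effect can vanish at maximum, so a null would require dimmer tests with matched controls. These cells, however, were ablated and are equally absent at any brightness. The ordinary comparison therefore applies. Calculate D = ablated mean − sham mean, with standard error √(s₁²/n₁ + s₂²/n₂), using each group's standard deviation s and fish count n. Report D with its Welch confidence interval for these assay conditions.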